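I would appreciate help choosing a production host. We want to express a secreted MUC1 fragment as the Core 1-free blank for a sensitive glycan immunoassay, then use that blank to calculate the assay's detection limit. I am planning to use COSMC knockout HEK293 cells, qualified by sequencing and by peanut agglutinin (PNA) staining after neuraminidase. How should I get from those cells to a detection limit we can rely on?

Switch to a verified C1GALT1 knockout host before producing any protein. HEK293 cells lacking only COSMC retain low PNA reactivity, maintained by COSMC2, a homolog formerly written off as a pseudogene. This most likely reflects continued synthesis of a little Core 1. Any that reached your fragment would put analyte in the blank, distorting the detection limit and making weak samples read too low after subtraction. Confirming the COSMC mutation cannot exclude this.

Removing C1GALT1 takes away the synthase regardless of which chaperone is present. If you must keep your current line, add a COSMC2 knockout, with guides and primers that distinguish the two genes. That clears the remaining PNA reactivity in HEK293.

Next, check the new host against wild type by flow cytometry, using 100 mU/ml neuraminidase for one hour at 37 °C and 0.2 μg/ml biotinylated PNA. Faint staining of a verified C1GALT1 knockout is background, whereas a fully bright minority calls for recloning.

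Purify the fragment from that host and use replicate blanks from this batch in your detection limit calculation.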